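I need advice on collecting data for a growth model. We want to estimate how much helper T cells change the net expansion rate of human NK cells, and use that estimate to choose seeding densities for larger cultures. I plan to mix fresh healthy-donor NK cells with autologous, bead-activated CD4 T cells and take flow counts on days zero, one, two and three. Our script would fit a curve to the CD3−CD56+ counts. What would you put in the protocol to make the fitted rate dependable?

Change how you identify the NK cells before you fit anything. In these co-cultures, a fraction of NK cells acquire CD3 from the T cells, and many stain dimly for CD4. By day three, expect your gate to miss roughly 5–40% of them. Your starting count would be complete and your final count too low, so the model would underestimate expansion and lead you to overseed. The loss varies too widely for a fixed correction factor.

Stain the purified NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and then add them to the T cells. Run labelled NK-only wells alongside. At each harvest, stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark, and include a viability dye and counting beads. Select live, CFSE-positive singlets, extending the gate to cover divided cells.

Keep CD3 as a recorded measurement, remove the CD3-negative condition from the script, and fit both growth curves to the CFSE-based counts.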